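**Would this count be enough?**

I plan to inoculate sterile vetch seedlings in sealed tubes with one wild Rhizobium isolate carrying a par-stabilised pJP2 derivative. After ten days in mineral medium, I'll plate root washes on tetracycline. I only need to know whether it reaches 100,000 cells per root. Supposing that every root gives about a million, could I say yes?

**Best answer**

You are counting by a removable label after unselected growth, which lets unlabelled descendants build up unseen. Some wild rhizobia do shed these plasmids despite the par genes, and a strong coloniser can then look feeble on selective plates. Yours might be among them.

For that to mislead you, though, the missing cells would have to change your decision. Loss can only lower the count, and nothing else in your tubes could supply resistant colonies. A million counted means at least that many present.

So yes, you could. Plate on tetracycline as planned, multiply by the dilution, and report that the isolate exceeds your threshold.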